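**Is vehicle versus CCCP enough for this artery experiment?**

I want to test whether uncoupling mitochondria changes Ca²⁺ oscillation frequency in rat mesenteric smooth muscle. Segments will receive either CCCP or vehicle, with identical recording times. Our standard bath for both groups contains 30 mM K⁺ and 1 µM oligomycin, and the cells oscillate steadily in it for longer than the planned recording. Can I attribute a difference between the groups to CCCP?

Yes. Trouble arises when suppression by oligomycin is itself read as ATP loss, because the drug can inhibit these oscillations by raising reactive oxygen species. That varies from lab to lab, so anyone making that inference should first check with the antioxidant MitoTEMPO.

You have oligomycin in both groups and a measurable response in its presence. It stops the synthase from consuming ATP during uncoupling, and CCCP is the only difference between treatments. Keep your two groups, match the solvent concentration, and compare their frequencies as planned.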